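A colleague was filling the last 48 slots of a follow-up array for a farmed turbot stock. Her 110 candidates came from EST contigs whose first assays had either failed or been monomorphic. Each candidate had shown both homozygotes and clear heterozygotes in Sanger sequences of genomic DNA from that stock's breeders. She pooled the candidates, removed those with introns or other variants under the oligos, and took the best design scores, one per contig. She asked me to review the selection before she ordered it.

I considered whether the previously monomorphic contigs belonged at the bottom of her ranking. They usually do when a transcript alignment is the only evidence for a new SNP. The same faulty reads or rare haplotype can generate several predictions on one contig, so one invariant site makes the others doubtful. A failed assay more likely reflects trouble at its own oligo sites and says little about the rest.

Her candidates, however, had each been seen segregating in genomic DNA from the very stock she will genotype. Their existence no longer depends on the EST reads, and a bad prediction elsewhere on the contig does not undermine them. Demoting them would only exchange confirmed SNPs with good designs for confirmed SNPs with poorer ones.

The main remaining risk is that an assay will not work, which her flanking-sequence checks and design scores already address. I told her that the pooled ranking was right and that she should order the 48 as selected, then inspect the genotype clusters as usual.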